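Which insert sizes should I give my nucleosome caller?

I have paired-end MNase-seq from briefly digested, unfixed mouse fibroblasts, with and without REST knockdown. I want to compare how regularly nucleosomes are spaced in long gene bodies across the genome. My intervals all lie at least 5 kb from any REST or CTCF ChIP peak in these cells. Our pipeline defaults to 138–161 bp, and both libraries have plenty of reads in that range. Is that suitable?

Yes, keep the default. Check that digestion is similar in the two samples, call positions from the midpoints of 138–161 bp fragments, and compare the distances between neighbouring calls using identical settings.

Size selection needs more thought when you centre a profile on occupied REST or CTCF sites. In a light native digest, those sites can generate fragments around 122–137 bp, sometimes longer, allowing bound factor to pass for a nucleosome. For that job, you would take 162–188 bp for the adjacent nucleosomes, follow the short class separately, and use histone and factor ChIP to interpret it.

Your intervals are at least 5 kb from those sites. The troublesome fragments come from the bound motif itself, so they cannot enter your counts, and knocking down REST does not change that. Switching to long inserts would cost you canonical nucleosomes for no benefit.

Reports on fragment sizes at bound sites disagree, so if you later study the peaks themselves, plot insert length against distance from the motif to see what your protocol produces.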